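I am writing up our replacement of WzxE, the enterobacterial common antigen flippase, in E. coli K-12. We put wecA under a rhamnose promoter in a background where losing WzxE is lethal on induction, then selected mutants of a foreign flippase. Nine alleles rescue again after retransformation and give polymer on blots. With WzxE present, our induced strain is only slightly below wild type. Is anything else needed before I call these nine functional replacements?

Yes, you need to test them with wecA under its own promoter. Your control shows what efficient WzxE can deliver. Its slight deficit is no estimate of the extra pressure your mutants would meet, and they may already be close to dying. Leave room in the paper for only a minority transferring, though there is too little evidence to predict a number.

Start by quantifying polymer per cell mass against wild type and your WzxE selection strain, and inspect colonies and cell shape. Poor yield flags a marginal allele.

Put most of your effort into a strain with native wecA regulation and inducible wzxE at a second site. Maintain induction while replacing the resident wzxE with each allele, so suppressors gain no advantage. Leave the promoter and ribosome-binding site intact.

Titer all nine with and without inducer, together with WzxE and the unmutated foreign protein. Record colony sizes and uninduced counts divided by induced counts. For successful alleles, remove the second wzxE to rule out leakage, then repeat the blot. Present rhamnose-dependent rescue and native-expression rescue as separate results.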